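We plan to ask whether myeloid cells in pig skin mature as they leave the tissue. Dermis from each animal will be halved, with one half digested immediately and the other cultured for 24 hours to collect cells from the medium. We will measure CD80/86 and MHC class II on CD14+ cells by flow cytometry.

**Rationale.** Pooled CD14+ values could differ simply because the two methods recover different cells. In healthy human dermis, CD1c+ cells can emigrate while CD1c− macrophage-like cells remain, mimicking maturation. Direct evidence is thin and results vary between laboratories. In pigs we treat this as a risk to be tested.

**Subset definition.** We will distinguish dendritic-like from macrophage-like cells using markers validated in pigs, without assuming that the human CD1c gate transfers. Fluorescence-minus-one controls will set boundaries in each preparation.

**Recovery check.** In two or three animals, we will count each subset in fresh digests, among emigrants including adherent cells, and in digests of the cultured tissue. If a subset disappears or its total rises, we will culture sorted subsets for 24 hours to test for death or conversion.

**Primary comparison.** Maturation markers will be compared within subsets, paired by animal. Remaining differences may still reflect digestion or culture. If only one subset emigrates, we will restrict the comparison to it. If both do, we will confirm their identities with further markers and report each separately.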